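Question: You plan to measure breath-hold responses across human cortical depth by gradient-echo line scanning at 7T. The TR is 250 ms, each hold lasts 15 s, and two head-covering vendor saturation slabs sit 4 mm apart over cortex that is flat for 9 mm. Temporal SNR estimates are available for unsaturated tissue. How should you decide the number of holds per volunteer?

Model answer: Any such calculation assumes that a boundary drawn on screen is abrupt in tissue. Thick selective bands actually fade gradually, sparing some signal inside their edges and removing some outside. Here the line will gain neighbouring tissue and may lose about 40% of its own signal, so unsaturated estimates would suggest too few holds. Repetition also cannot unmix depths.

The line must therefore be settled first. Vendor slabs can leave it far wider than their gap: +4 mm gives 7–9 mm on some systems, whereas others require overlap. Using phase-encoded images and an unsaturated reference, reduce the gap from +4 mm, going negative only while centre signal remains adequate. If a width within 9 mm costs too much signal, use thin, sharp inner bands with thick outer ones, which reach about 4 mm. Calculate the number of holds from temporal SNR measured at the final setting.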